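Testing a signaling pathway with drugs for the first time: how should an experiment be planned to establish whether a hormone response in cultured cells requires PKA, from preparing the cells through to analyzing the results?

Test whether two mechanistically different PKA inhibitors block the response, and confirm that they inhibit PKA in your cells.

1. Plate cells to reach 70 to 80% confluence. If serum raises your baseline, reduce it for 4 to 16 hours.
2. Run a hormone time course and concentration curve, then use roughly the EC80. Phosphorylation often peaks within 5 to 15 minutes, while transcription takes longer.
3. Pretreat for 30 to 60 minutes with Rp-8-Br-cAMPS (100 to 500 µM) or myristoylated PKI (about 10 µM). H89 at 10 µM is cheaper, but hits too many kinases to stand alone.
4. Include vehicle, hormone alone, each inhibitor alone, and each combination, with matched solvent. Add 10 µM forskolin with and without inhibitors as a positive control.
5. Measure your response alongside viability and a PKA readout, such as phospho-VASP Ser157 or a phospho-PKA substrate blot.
6. Repeat on at least three separate days, averaging technical replicates within each. Use two-way ANOVA with day as a block, testing the interaction to see whether inhibition changes the hormone effect.

Loss of the response with both inhibitors in healthy cells supports a PKA requirement, ideally confirmed by knocking down the catalytic subunits. If the response survives despite verified PKA inhibition, consider Epac or cAMP-independent signaling. If the PKA readout also survives, optimize the inhibitors before concluding anything. Rp compounds compete with cAMP, so strong hormone or forskolin stimulation may overwhelm them. If only the Rp compound fails, try three- to fourfold less stimulus, checking that controls still respond clearly, before calling the other inhibitor's effect off-target.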